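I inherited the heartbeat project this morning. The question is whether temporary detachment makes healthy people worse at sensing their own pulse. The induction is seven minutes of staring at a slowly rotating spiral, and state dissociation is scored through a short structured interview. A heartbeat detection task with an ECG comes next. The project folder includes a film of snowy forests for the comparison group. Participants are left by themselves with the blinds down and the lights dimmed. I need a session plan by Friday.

What will the forest group actually experience? They will sit in near darkness, passively watching a screen, much as the spiral group does. Nature viewing like that can raise depersonalization/derealization (DPDR) in anyone around or above average trait dissociation. Using an interview won't help, because the change is in the participant. I could end up with two detached groups, equal heartbeat scores, and a false conclusion that detachment is irrelevant.

I'll put a factual article on that screen instead, perhaps on the history of printmaking, and ask people to read until I return. The blinds, lights, and duration stay the same.

I need trait scores from a different day, plus DPDR and absorption scored apart at baseline, after the screen, and after the heartbeat task. The interview and task must be quick, or the state may fade first. I won't be alarmed if readers become absorbed.

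I am less sure their DPDR will stay flat, since the evidence for reading is thin. I'll fit condition × time × trait with a participant intercept and look at their change at low, middle, and high trait values. If it climbs, I can't treat matching heartbeat scores as evidence of no effect.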